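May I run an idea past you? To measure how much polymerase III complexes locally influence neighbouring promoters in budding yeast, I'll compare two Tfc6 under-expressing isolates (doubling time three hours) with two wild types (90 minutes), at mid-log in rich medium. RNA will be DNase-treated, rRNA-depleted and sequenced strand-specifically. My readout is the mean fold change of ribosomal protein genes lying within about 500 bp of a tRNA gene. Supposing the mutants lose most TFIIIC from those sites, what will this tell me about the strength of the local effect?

Tfc6 is part of TFIIIC, which recruits TFIIIB and hence polymerase III to every tRNA gene. Lowering it removes complexes next to your promoters, but it also compromises tRNA supply throughout the cell, and your mutants take twice as long to double. Sequencing reports the sum of the local and cell-wide effects.

Could the cell-wide part be small enough to ignore? For some genes it might, but ribosomal protein genes are among the most tightly coupled to growth rate and stress. With growth halved, I'd expect them to shift as a group, probably downwards, whether or not a tRNA gene is nearby. That shift could easily match or exceed the local effect. A fall could look like lost local activation, while genuine relief from local repression could be cancelled out. Harvesting both strains at mid-log doesn't equalise their growth rates.

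So that mean fold change alone won't give you the strength of the local effect, or even reliably its sign.

Your libraries will contain a useful control, though. Compare the tRNA-adjacent ribosomal protein genes with those far from any TFIIIC site, matched for expression and regulation, and take the difference in mean log fold change as your local estimate. For a direct test, mutate the B box of the neighbouring tRNA gene at a few loci in wild-type cells, choosing multicopy tRNA families so growth stays normal, and measure the adjacent transcript.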